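Can you drive a system so hard that it stops answering your question? Researchers place a light-controlled cAMP-making enzyme in either the cilia or the cytosol of mutant forebrain organoids, to learn which location matters. Under long stimulation, both versions curb the overproduction of ventral cells. Possibly the messenger simply overflows its compartment.

More broadly, two treatments giving the same result at high supply need not be equivalent at natural levels.

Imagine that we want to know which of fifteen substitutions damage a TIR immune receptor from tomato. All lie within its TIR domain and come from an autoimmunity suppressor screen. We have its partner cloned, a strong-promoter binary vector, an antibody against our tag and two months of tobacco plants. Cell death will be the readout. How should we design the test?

Whatever goes into that vector will probably far exceed its natural level. Our sound and damaged receptors are like the two enzyme locations, and might give one indistinguishable response. If we used only the full-length pair, we could clear harmful substitutions. The Arabidopsis receptor RPS4 behaves this way, although abundance is only one explanation, and different signalling by the complete complex is another. In tomato's receptor, we must check.

For organoids you would try less light. Here we borrow a fact from RPS4, whose isolated TIR domain reveals defects that the pair misses. Establish a wild-type tomato fragment that reliably kills on its own. If one exists, test each substitution in that fragment alone and in the activated full-length pair. Include wild-type and GFP patches, immunoblot before collapse, and score at about three days. Given normal accumulation, a reproducible drop in death in either assay marks the substitution as impaired.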